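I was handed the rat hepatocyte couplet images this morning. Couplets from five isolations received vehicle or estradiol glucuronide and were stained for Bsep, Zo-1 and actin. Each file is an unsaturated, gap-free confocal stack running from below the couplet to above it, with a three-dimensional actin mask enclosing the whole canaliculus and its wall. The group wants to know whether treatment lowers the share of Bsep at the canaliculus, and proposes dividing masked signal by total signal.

My first thought is that inside/total can be a weak measure of retrieval. That happens with line profiles from a single thin slice. The likely reason is that the slice may pass through microvilli or through empty lumen, so the middle brightens or dims regardless of trafficking. With such data I would read Bsep at the Zo-1 peaks and divide by the neighboring cytoplasm.

These stacks, however, contain each canaliculus from floor to roof. Microvilli missed by one plane appear in another, and all of them enter the sum. No chance choice of plane is left to disturb the numerator. The proposed fraction is also exactly the quantity the group asked about, so I will use it.

I will subtract background, sum Bsep within the mask through all planes, and divide by the sum over the entire couplet. I will keep the masking rule identical across treatments and inspect the overlays. Then I will average the couplets within each isolation and compare vehicle with treatment as five pairs.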